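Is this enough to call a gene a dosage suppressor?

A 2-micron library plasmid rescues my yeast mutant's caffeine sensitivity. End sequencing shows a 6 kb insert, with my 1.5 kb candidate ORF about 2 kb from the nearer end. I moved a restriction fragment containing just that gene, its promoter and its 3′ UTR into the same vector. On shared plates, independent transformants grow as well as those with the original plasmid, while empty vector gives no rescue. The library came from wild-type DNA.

Hits like yours arise when a piece of genomic DNA is carried at many copies per cell, usually raising the output of the genes on it. Because the pieces are cut without regard to gene boundaries, one sometimes ends within a coding sequence and produces a protein with a vector-encoded tail. That altered protein may suppress when the normal one cannot, and a C-terminally tagged subclone can appear to confirm the hit for the same reason.

Your ORF is about 2 kb from the nearest junction, so it keeps its own start and stop codons and cannot form that fusion. The restriction fragment carries the same unmodified gene. You have therefore already shown that the wild-type gene is sufficient at high copy, with the appropriate controls on the same medium.

So yes, report it as a dosage suppressor of the caffeine sensitivity. Give the fragment's coordinates, the vector and the plate conditions, and show the subclone next to the original plasmid and empty vector. You need no further constructs for that claim and can move on to how the suppression works.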